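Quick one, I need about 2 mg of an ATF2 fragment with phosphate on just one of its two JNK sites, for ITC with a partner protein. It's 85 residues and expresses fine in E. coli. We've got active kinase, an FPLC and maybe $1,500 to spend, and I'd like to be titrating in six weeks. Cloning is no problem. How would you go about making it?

Mutate the unwanted site (Thr69 or Thr71) to alanine and phosphorylate the other with your kinase. Mutate Ser90 too if present, since JNK can modify it.

Purify about 10 mg to cover losses. Incubate 100 µM fragment with 0.5 µM kinase, 2 mM ATP and 10 mM magnesium chloride at pH 7.5 and 25 °C, piloting a time course up to overnight. Separate by high-resolution ion exchange, then confirm by intact mass and MS/MS. Allow about four weeks.

Dialyse both partners together with TCEP, avoiding EDTA if the zinc finger is included. Titrate unphosphorylated mutant and wild type too, to check that the alanine doesn't affect binding.

If the second threonine must stay, buy a short synthetic phosphopeptide, provided it covers the whole binding region.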